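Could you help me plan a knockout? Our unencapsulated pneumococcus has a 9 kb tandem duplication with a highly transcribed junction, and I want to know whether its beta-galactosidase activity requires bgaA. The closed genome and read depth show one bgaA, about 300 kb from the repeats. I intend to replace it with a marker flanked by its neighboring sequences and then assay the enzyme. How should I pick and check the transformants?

A hasty result could mistake a marker-positive colony for a true replacement, so verify the deletion before trusting the assay. The ordinary checks are enough for that.

Extra mapping is needed when a cassette can enter either copy of a duplicated gene. At pneumococcal patA, the transformants can all be first-copy knockouts that keep the phenotype. Your bgaA occurs once and lies far outside the repeats, so your cassette has one destination and leaves no second copy behind.

1. Transform, select, and streak a few independent colonies to purity.
2. Confirm both ends of the replacement by PCR, each time pairing a marker primer with a chromosomal primer beyond the homology arm.
3. Check that an internal bgaA product appears in the parent and is absent from the mutants.
4. Assay mutants and parent under the same conditions, normalizing to cell density.

If the verified mutants lose the activity, conclude that it requires bgaA, with complementation as the usual confirmation. Go ahead with your standard knockout.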